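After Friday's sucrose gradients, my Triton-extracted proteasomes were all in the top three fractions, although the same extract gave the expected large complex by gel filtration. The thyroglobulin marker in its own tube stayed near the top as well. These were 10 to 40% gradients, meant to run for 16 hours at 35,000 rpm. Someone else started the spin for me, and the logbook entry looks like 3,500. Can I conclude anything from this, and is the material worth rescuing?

The spin almost certainly ran at 3,500 rpm, so it tells you nothing about your proteasomes. That gives one hundredth of the force, equivalent to about ten minutes at full speed, and explains the thyroglobulin too. The centrifuge's run history should confirm it.

The material is worth rescuing if it stayed cold, though fresh extract is better for 26S, which dissociates on storage.

1. Pool the top fractions and check Suc-LLVY-AMC activity, with and without MG132. A native gel will show whether 26S survives.
2. Exchange into buffer with 1 mM ATP and 5 mM MgCl2 in a 100 kDa concentrator, bringing sucrose below 5% so the sample layers properly.
3. Rerun on fresh gradients with thyroglobulin, and watch the rotor reach 35,000 rpm before leaving.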